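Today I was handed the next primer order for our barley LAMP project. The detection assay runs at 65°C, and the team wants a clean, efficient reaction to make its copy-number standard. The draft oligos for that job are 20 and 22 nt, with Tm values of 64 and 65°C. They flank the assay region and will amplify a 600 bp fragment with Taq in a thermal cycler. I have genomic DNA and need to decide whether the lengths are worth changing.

The main thing is to check that these two primers are specific to the barley locus and suit the annealing temperature. Their lengths and matched Tm values already look reasonable.

I did consider a series of shorter versions. That is useful for LAMP inner primers, where taking both F1c and B1c down to about 12-17 nt from their 5′ ends often improves speed or background. Those segments form stems within a single strand, which is probably why they tolerate a low calculated Tm.

This order, though, is for Taq PCR. Each primer must bind a separate template strand, and neither has a stem-forming segment. The ordinary two-strand calculation applies, and cutting them that short would weaken binding and reduce specificity in a large genome.

I will check for dimers and off-target sites, then order them at full length if they pass. I will run an annealing gradient from about 55 to 65°C with a water control, choose conditions giving one 600 bp band, and purify, sequence and quantify the product.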